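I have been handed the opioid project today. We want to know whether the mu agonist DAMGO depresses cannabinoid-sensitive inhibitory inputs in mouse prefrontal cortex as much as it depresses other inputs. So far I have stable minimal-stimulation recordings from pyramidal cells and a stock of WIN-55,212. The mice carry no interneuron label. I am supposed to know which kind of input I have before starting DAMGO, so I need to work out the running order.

I should screen with just 2 minutes of 1 µM WIN, then wash before DAMGO. My instinct is to wait for a plateau, but that much exposure washes out poorly, and an antagonist would leave CB1 receptors occupied. I only need a yes or no.

I will use submerged 300 µm slices at 32 °C and measure the flow to make sure it is 10-12 ml/min. After a 5-minute baseline, stimulating every 10 seconds, I will look for a dip of very roughly 40%. I must average sweeps, failures included, against equally long baseline stretches. Then comes about 5 minutes of plain wash. DAMGO starts only when the amplitude is steadily back in its baseline range. Otherwise I wash longer or drop the cell.

Recovery rests on sparse evidence from rat hippocampus, so I will first try pulse and wash alone in our tissue. My fallback is depolarization-induced suppression of inhibition. I also want DAMGO-first controls, since recovery cannot exclude receptor interactions, and I will not report the dip as maximal inhibition.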